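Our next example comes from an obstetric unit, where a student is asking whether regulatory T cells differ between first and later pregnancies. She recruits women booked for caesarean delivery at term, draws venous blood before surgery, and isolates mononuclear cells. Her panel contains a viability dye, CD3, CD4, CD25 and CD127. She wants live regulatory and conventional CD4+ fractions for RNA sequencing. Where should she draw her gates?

Pregnancy and Treg sorting together may remind you of a difficulty with CD127. It arises in the decidua, where most CD4+ cells have an effector phenotype and some Tregs express that marker. In that tissue you would consider a CD25-high CD26-low Treg gate and a broad CD25-low/intermediate comparator that retains PD-1-high cells. You would also test the benefit yourself, since findings vary among groups.

But look at where her cells came from. She drew them from a vein, and in blood, low CD127 remains a good guide to Tregs. Delivering at term does not make her sample decidual, so her panel is suitable as it stands.

She should select live, single CD3+ CD4+ cells, then collect CD25-high CD127-low cells as Tregs and CD25-low CD127-positive cells as the conventional fraction. As with any such sort, she can fix a little of each product and stain for FOXP3 and Helios to confirm the enrichment. Then she can make her libraries and compare the two groups of mothers.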